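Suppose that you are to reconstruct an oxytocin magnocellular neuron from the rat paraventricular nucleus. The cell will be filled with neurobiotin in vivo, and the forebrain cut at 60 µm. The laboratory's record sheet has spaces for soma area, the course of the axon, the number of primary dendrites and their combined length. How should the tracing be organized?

The sheet speaks of "the axon," and so fixes a number before anyone has looked. An observer with one space to fill tends to stop at the first match, and later matches get recorded under whatever heading remains. Here a second axon would add to both dendritic measurements, and its destination would be lost.

Neighboring vasopressin neurons can have two to four axon-like processes arising from the soma or proximal dendrites. The evidence comes from few cells and does not establish the same for oxytocin neurons, but it justifies a check, which is to name each process only after seeing its whole course.

Image vGluT2 in candidate axons before developing the sections with diaminobenzidine. At 100×, list all origins, including those in adjacent sections, and confirm each by focusing through it. Call an independent process axon-like if it contains vGluT2, runs far without tapering, or branches extensively into thin beaded strings. Where label stops at a myelinated tract, inspect the tract and its targets, marking any continuation as inferred. Finally, give the sheet separate spaces for independent origins, collaterals of a main axon, and short beaded processes that remain unclassified.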